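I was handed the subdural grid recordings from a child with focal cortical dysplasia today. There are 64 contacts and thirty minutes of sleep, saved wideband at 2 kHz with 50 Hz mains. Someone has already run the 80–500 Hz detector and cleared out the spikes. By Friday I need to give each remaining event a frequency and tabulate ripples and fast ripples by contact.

Can I just use the filtered clips? No, because short gamma bursts are spectrally wide enough to get through, and spike removal spares real oscillations. I would be calling them ripples. They might be a fifth of the list, though I won't know until I count.

I'll let the filtered envelope tell me only when each event is strongest. At that instant I'll read a time-frequency spectrum of the unfiltered trace and look for a distinct peak across 60–500 Hz. Anything under 80 Hz gets its own gamma column.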